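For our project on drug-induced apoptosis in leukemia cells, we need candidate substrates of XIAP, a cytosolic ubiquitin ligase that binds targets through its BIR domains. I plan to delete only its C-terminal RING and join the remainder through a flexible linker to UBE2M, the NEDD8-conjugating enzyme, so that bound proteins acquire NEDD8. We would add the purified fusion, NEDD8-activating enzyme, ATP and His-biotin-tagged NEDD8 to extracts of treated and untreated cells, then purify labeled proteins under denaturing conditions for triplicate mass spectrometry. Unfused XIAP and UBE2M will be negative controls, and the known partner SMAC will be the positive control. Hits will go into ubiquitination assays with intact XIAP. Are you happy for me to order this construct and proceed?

I'll start with what the truncated protein keeps. The BIR domains remain, so it should still recognize targets. Losing the RING removes recruitment of ubiquitin-loaded enzymes, which helps, because captured proteins are less likely to be destroyed. I know that the RING also dimerizes XIAP, so some partners could bind more weakly, but isolated BIR domains do bind their ligands. That could shorten a candidate list without invalidating it.

Next, NEDD8 has to pass from its activating enzyme to UBE2M. That handoff uses UBE2M's N-terminal extension, exactly where the fusion attaches. Is it blocked? The extension docks along a groove, and a flexible linker should leave it available. Fusion also removes the N-terminal acetylation that helps UBE2M work on cullins, but I don't need cullin labeling. Transfer to a bound protein must then happen without a RING to stimulate it. High local concentration should compensate, and SMAC labeling will test charging, binding and transfer together.

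What else gets tagged in the extract? I expect cullins, the fusion itself and some abundant bystanders. The unfused controls should expose labeling that doesn't depend on tethering, and naturally biotinylated proteins will appear there too. Endogenous NEDD8 could dilute the tag, and deconjugating enzymes could remove some, but tagged NEDD8 and its activating enzyme are being supplied, and a crippling loss would show up with SMAC.

Lysis could also release mitochondrial proteins that XIAP would never meet in a healthy cell, including SMAC itself. That would blur the treatment comparison, but they remain reasonable candidates in apoptosis, when mitochondria leak anyway. New binding ends made by caspase cleavage should persist in the treated extract.

At purification, the covalent label survives denaturation while noncovalent passengers wash away. What reaches the spectrometer is therefore enriched for proteins that came close to the fusion. Some will be binders that XIAP never ubiquitinates, which is precisely what the assays with intact XIAP will sort out.

I'm reasonably confident this will yield useful candidates. I would order the construct and proceed as designed.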